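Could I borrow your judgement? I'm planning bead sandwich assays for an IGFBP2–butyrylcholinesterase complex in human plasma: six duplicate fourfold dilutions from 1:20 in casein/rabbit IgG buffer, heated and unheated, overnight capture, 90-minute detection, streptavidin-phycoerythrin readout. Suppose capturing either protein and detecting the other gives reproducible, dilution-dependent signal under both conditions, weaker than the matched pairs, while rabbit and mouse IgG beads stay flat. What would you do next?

The first alternative I would weigh is one free protein bridging a mixed pair. If an IGFBP2 antibody also recognised butyrylcholinesterase, you would get a weak, dilution-dependent signal that IgG beads would not reveal. Butyrylcholinesterase is the more abundant protein and is tetrameric, so modest cross-reactivity could matter in one orientation. However, the proteins are unrelated, and with separate capture and detection antibodies, reciprocal signals would generally require two such errors. That is unlikely. The argument is weaker if you use the same antibody in both roles, so check that.

Heterophilic antibodies could also bridge the reagents, but they would have to escape the rabbit IgG blocker while ignoring both kinds of control bead. Provided those beads cover your capture species, I would put little weight on this. Heat-induced aggregation cannot be the main explanation either, because unheated plasma gives the signal too. Weaker mixed-pair signals are what you would expect if only part of each protein is bound, although different antibody efficiencies mean the ratio will not give you that fraction.

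I would therefore take the result as good evidence that the two proteins share a complex in plasma, and move on to confirming it by another method. Immunoprecipitate IGFBP2 from unheated plasma with an independent antibody and look for butyrylcholinesterase by targeted mass spectrometry or butyrylthiocholine hydrolysis, alongside an IgG pull-down. Size-exclusion chromatography would complement this, since some of the roughly 31 kDa IGFBP2 should elute with or ahead of the roughly 340 kDa enzyme, together with your mixed-pair signal. Then run the purified proteins through the bead assay, separately and mixed. Each alone should be negative in the mixed pairs, closing the cross-reactivity question, while signal from the mixture would support direct binding without a third plasma component.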